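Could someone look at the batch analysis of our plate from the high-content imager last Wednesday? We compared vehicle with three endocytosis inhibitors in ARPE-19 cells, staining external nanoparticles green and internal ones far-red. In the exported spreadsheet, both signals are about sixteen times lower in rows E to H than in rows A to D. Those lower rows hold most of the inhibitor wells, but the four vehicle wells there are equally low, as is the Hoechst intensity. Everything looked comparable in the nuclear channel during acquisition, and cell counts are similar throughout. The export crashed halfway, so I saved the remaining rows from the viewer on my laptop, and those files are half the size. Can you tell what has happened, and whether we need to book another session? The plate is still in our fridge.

This looks like a bit depth mismatch from the second export, and you probably don't need another session. Imagers often store 12-bit data in 16-bit files. If your viewer saved those as 8-bit, values would fall sixteenfold and file sizes would halve, which also explains the low Hoechst and vehicle readings.

To confirm, open one image from each half in Fiji and check the image type. I'd expect 16-bit for rows A to D, and 8-bit with nothing above 255 for E to H. Then export the whole plate again from the original acquisition as 16-bit TIFFs without scaling, and rerun the analysis. Copy the raw data soon, in case the facility clears its drive.

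Multiplying by sixteen is fine for a preview, but it won't restore dim puncta lost to rounding or missed by fixed thresholds. If the originals are gone, you could convert A to D identically and reanalyze everything with adjusted thresholds, provided the viewer used one fixed scale. Either way, check that vehicle wells agree between halves before comparing inhibitors.

Keep the plate sealed, dark and in PBS meanwhile. Assuming it is fixed, you can reimage the whole thing if the originals are lost and 8-bit proves too coarse.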